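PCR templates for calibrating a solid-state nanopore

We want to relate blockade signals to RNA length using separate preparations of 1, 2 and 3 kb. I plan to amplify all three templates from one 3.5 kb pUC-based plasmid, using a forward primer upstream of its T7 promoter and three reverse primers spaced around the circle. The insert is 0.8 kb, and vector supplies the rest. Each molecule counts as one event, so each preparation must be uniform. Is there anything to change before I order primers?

Best answer: Change the source DNA for the longer templates. They probably include the pUC origin, which can behave as an unmarked T7 terminator and stop around half of the passing polymerases. Even a perfectly clean amplicon retains that sequence. Your 2 and 3 kb samples could therefore share an abundant shorter RNA, distorting the calibration.

On your map, follow transcription from its start to the first edge of the origin. Keep only reverse primers that end the template before that edge. For longer RNAs, amplify an origin-free region, such as part of a long cDNA, with a promoter-bearing forward primer. You could also enlarge the insert until all 3 kb fit ahead of the origin. Either way, make sure each template carries exactly one T7 promoter.

Before using the pore, check small DNase-treated reactions on a denaturing gel, because replacement DNA can contain stops too. Include the original 3 kb design if you want to see how strongly your origin terminates, as the rough figure is not established for every orientation or reaction condition.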